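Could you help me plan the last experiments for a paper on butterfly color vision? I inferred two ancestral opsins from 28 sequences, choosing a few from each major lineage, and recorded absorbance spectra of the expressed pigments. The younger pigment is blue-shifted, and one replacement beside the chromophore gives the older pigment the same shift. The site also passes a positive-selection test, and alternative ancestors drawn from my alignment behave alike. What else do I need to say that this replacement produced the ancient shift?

Sample much more deeply within each lineage before making another mutant. Gather every usable homolog from genomes and eye transcriptomes, particularly from early-branching species, and add close outgroups. Your few representatives may have gained this residue independently, which a reconstruction can misread as one ancient replacement. A strong tuning residue would pass your spectral test either way, and could pass the selection test too. Your alternative ancestors all inherit the same gaps in sampling.

Next, infer the tree and both opsins afresh and list their differences. For each candidate, inspect the posterior probabilities at both nodes and count the origins. Be suspicious if early-branching butterflies lack the residue while separate nested groups have it. Repeat the inference on increasingly large subsets to see whether the placement settles.

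Then put the revised candidates into the revised older opsin, singly and together, and repeat the best in another reconstruction. Your replacement may well survive. Until both its branch and its effect hold, write that it is sufficient for the blue shift in your reconstructed pigment and that its timing depends on current sampling.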